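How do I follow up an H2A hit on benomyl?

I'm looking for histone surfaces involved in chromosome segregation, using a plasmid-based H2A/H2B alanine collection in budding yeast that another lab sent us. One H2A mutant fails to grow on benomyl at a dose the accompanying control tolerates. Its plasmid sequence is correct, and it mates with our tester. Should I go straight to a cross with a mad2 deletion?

Check its ploidy first. Successful mating doesn't establish that it is haploid, because a cell that doubles its genome retains its mating type. With your haploid partner it would form a triploid, and the resulting spore death could resemble synthetic lethality. Use flow cytometry with haploid and diploid references, or dissect a trial cross to wild type beside a known good cross. Heavy death across all genotypes points toward a ploidy problem.

Whatever that shows, remake the mutant before blaming the residue, since the stock could carry other changes. Shuffling the plasmid into a clean host is quick, but extra copies can mask a defect, so a negative result settles little. For a firm answer, integrate the allele at HTA1-HTB1 in a fresh haploid, verify it by PCR and sequencing, and remove the second H2A-H2B locus. Construct an unmutated control the same way. Compare several independent, confirmed haploid isolates with and without benomyl, and check that sensitivity segregates with the allele.

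This caution rests on limited experience with H3/H4 mutants. Your rebuilt isolates will show whether it matters here.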